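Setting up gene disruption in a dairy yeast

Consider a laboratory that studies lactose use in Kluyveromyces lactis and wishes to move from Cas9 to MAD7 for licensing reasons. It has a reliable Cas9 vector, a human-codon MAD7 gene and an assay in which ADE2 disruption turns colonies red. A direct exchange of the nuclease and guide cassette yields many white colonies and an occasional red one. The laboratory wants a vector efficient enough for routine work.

Compare nuclear localization signals and MAD7 coding sequences together before settling on a vector. A signal that serves Cas9 may serve MAD7 badly. In Komagataella phaffii, replacing a C-terminal SV40 signal with that of the host's Set7 protein can improve disruption more than tenfold. The evidence for that ranking is narrow and does not cover N-terminal or double signals, so another yeast needs its own comparison. A native signal will not necessarily win.

1. Build reading frames containing a start codon, human-codon MAD7, one C-terminal signal and a stop codon. Include SV40, Set7 and, if available, a signal from a K. lactis nuclear protein.
2. Pair each signal with several coding sequences, holding the promoter and guide constant. Even human-codon versions can differ severalfold. Host optimization is an unreliable rescue, and in K. phaffii it can abolish editing.
3. Begin with the developer's guide scaffold intended for E. coli, flanked by ribozymes.
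4. Choose 21-nucleotide spacers beside protospacer adjacent motifs starting with three thymines, and avoid cytosine-initial motifs. Try at least two guides, since some fail entirely.
5. Score 40–70 random transformants per construct for red color, and repeat the transformation to check the ranking. Record colony yield too. Low yield may indicate nuclease toxicity, although that explanation is untested. If an SV40 construct edits poorly, change its signal before recoding, and do not assume that more expression or extra signals will help.
6. Test the winner at other loci, where efficiency may be much lower. At disruption frequency p, screen ln(0.05)/ln(1−p) colonies for a 95% chance of a hit. That means 74 colonies at 4% and four at 60%.
7. Confirm frameshifts by sequencing, because a sizeable minority of edits may be in frame.

Where licensing and target sites permit, the established Cas9 vector remains the safer choice for routine knockouts.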